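A computational chemist might expect clean spin diagnostics to guarantee a ring's aromaticity label. Yet a standard method can make an excited ring look antiaromatic when a fuller treatment finds it nonaromatic. The cause is unsettled, and the diagnostics give no warning.

In plankton research, a feeding mode predicted from RNA can withstand resampling but flip with the reference database, probably because missing references mimic unexpressed genes. Checks made inside a method cannot test the choice of method.

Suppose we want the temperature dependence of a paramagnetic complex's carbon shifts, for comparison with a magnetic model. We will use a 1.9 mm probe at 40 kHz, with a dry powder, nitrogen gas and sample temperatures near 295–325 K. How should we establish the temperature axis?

Any single calibration would put one untested choice beneath every point.

| Field | Fixed choice | False reassurance |
|---|---|---|
| Aromaticity | Calculation method | Clean diagnostics |
| Plankton | Database | Stable resampling |
| Spinning NMR | Thermometer | Smooth calibration |

With a 1.3 mm rotor, KBr ⁷⁹Br T1 can miss the KBr shift reading by about 10 K and overstate a span by half, even while reproducing set-point steps. Here that would flatten the slopes and could discredit a sound model. The effect is unexplained and inconsistent between labs, so for this larger rotor it is only a suspicion.

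To settle it, measure both KBr observables and sealed methanol at three or more set points, with the planned spinning and flows. Methanol's peak separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² kelvin, up to about 330 K. Examine offsets and spans separately, and take methanol's scale if another method supports its span within 1–2 K.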